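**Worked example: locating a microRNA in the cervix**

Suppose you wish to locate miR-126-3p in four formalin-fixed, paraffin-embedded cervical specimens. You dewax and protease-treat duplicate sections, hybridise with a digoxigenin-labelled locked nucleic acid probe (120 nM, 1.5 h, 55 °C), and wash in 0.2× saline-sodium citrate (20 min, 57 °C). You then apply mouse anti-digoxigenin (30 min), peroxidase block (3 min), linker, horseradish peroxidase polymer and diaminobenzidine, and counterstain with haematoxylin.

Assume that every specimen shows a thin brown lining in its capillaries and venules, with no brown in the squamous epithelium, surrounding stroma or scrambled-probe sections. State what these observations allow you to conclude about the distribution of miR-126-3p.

Brown deposit marks where the probe has been retained, and the thin lining of capillaries and venules is their endothelium.

Could a high-affinity probe with amplified detection be marking something else? Sticky antibodies, polymer or residual peroxidase would also colour the scrambled-probe sections, which are blank. General probe sticking would be unlikely to spare both epithelium and stroma. That leaves an unrelated RNA which closely matches the probe, holds it through a stringent low-salt wash at 57 °C, and happens to be confined to endothelium. Nothing suggests such a coincidence, particularly as miR-126-3p is a well-established endothelial microRNA and all four specimens agree.

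The stained vessels also show that RNA was preserved and the assay worked in each section, so the unstained neighbouring tissue is informative, although very low levels could escape detection.

You can conclude that, in these cervical specimens, miR-126-3p is localised to the endothelium of capillaries and venules and is undetectable in the squamous epithelium and surrounding stroma.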